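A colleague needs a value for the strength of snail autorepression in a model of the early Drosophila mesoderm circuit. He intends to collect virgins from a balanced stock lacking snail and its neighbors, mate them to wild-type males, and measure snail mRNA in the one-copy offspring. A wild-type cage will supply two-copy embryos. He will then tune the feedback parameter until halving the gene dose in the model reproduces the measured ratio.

The fitted parameter will absorb anything that moves this ratio, including the choice of parent. For snail, the ratio runs about 0.25 higher with deficiency mothers than with deficiency fathers, most likely through an influence of the maternal genotype. His model could therefore demand enough feedback to restore all the lost expression, where the opposite cross would call for only partial recovery.

Before fitting, he should add a cage of deficiency males with females of the control genotype. Embryos from both directions should be matched for stage and stained with the controls and with genotyped two-copy siblings, which show whether expression moves even when no copy is missing. For each direction, he should compute R as mean one-copy signal over mean two-copy signal, and recovery as 2R − 1.

If the two values agree within the model's tolerance, he can fit either. If they do not, he should show both fits and adopt the paternal one for now. Should the circuit's predicted behavior hinge on that parameter, he should measure a precise snail deletion before fixing its value.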